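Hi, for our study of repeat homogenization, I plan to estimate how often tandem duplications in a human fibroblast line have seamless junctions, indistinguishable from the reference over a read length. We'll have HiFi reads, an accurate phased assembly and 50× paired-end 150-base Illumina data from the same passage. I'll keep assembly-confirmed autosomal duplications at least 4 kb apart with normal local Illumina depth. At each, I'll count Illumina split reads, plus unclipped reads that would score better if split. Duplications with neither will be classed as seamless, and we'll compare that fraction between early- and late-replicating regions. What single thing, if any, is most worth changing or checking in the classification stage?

Your seamless class is defined by missing evidence, so what matters is how a distinguishable junction could leave neither kind of read. Chance is an unlikely cause. At 50×, a heterozygous junction gets about 25 reads, of which perhaps 18 have useful sequence on both sides. Assembly confirmation and the shared passage largely exclude false or absent duplications, and your spacing limits interference between events. Rescoring unclipped reads also catches junctions that the aligner forces through with a few mismatches.

However, both counts depend on the junction reads being placed at the locus you inspect. In repetitive sequence, a read crossing a novel join may align end to end at a paralog elsewhere. A junction containing inserted or low-complexity sequence may instead leave reads that are clipped without a second alignment, or unmapped. None of these would enter either count. Normal local depth excludes wholesale dropout, but can miss the loss of a narrow band of junction reads, because the ordinary copies still cover the reference on both sides.

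These failures should be uncommon in unique sequence, but repeats are central to your study, and every such failure becomes a seamless call. Early- and late-replicating regions also differ in repeat content, so even a modest error rate could create or hide the difference you are testing. I can't estimate that rate from the design, but your phased assembly already contains the sequence needed to avoid it.

The risk worth removing is that mapping failures pass as seamless junctions, so I would classify from the assembly itself. Extract the 150-base windows across each junction, including its whole interval of breakpoint ambiguity, and compare them with the reference, allowing for the haplotype's ordinary variants. Call a junction seamless only if every window matches contiguously at the source locus, recording those that match only elsewhere separately. Your Illumina counts then serve as corroboration.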